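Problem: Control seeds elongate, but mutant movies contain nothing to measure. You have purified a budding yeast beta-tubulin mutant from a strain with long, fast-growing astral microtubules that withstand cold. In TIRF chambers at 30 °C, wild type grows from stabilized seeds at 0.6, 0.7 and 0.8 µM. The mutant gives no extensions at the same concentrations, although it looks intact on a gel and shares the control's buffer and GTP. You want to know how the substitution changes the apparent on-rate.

Seeds can stay bare for opposite reasons. With too little tubulin they do not elongate, and with too much, the protein assembles or aggregates in solution. A mutation favoring assembly can move the window between these limits downward, so matching the control's concentrations may miss it entirely. Bare seeds alone prove neither inactivity nor excessive assembly.

1. Confirm the wild-type window in your buffer. Expect little growth below about 0.5 µM.

2. Dilute the pure mutant well past that lower limit. This step matters most. Try 0.6, 0.4, 0.3, 0.2, 0.15 and 0.1 µM, since a mutant may behave well at around a third of the usual loading.

3. If growth appears, record several concentrations in that range and fit each protein to v = kC − b, with growth rate v and total concentration C. Compare rates at any shared concentrations. If there are none, compare the slopes, because a doubled k means a doubled apparent on-rate. Do not choose loadings from b/k, the apparent critical concentration, which is extrapolated and may fall far below the usable range.

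4. If no dilution works, blend mutant and wild type 1:1. Use 0.3, 0.35 and 0.4 µM of each, alongside pure wild type at 0.6, 0.7 and 0.8 µM. Compare rates and slopes at these matched totals.

5. Alongside the blends, run wild type alone at 0.4 µM. An inert mutant would leave each blend behaving like its wild-type half, so growing blends beside a bare control show that the mutant participates. If this control grows, lower the totals.

6. Repeat independently, especially with blends, for which the evidence is narrow. Label those rates as blend properties, because the effect need not scale linearly with mutant fraction.

If both routes fail, a smaller mutant fraction is reasonable but untested. Pelleting a warmed reaction can help reveal polymer or aggregates forming away from the seeds.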